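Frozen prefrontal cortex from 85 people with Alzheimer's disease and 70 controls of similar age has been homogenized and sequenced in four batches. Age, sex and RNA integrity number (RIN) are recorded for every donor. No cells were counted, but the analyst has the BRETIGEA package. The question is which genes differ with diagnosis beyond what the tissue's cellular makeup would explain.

Each homogenate pools RNA from many cells, so a piece richer in one cell type contains more of all that type's markers. On a log scale, a marker is roughly a constant plus log abundance plus its own variation. If abundance has variance S and each marker has independent variance N, two markers correlate at S/(S + N).

Correlation between markers thus shows how much signal they share. Expect about 0.4–0.8 for most BRETIGEA types, but only about 0.1 for oligodendrocyte progenitors (OPCs). With so little in common, different OPC subsets rank donors differently. Using all six scores would add an unreliable covariate, so plan on five.

1. For each type, take the top 100 markers and find their median pairwise Pearson correlation across donors. Treat 0.1 as poor and 0.4 as usable, though neither is a validated cutoff.
2. Sample 50 of the top 500 markers, or 25 of 250 for OPCs, and estimate composition. Do this 100 times and correlate the estimates between runs. Nested lists would flatter stability because they share genes, and correlating a score with its own markers is circular.
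3. Remove types with both weak correlations and unstable estimates.
4. Score the rest with BRETIGEA's SVD method, or with digital sorting on the median of linear-scale marker expression.
5. Fit expression not previously corrected for covariates with `~ diagnosis + batch + RIN + age + sex + neuron + astrocyte + microglia + oligodendrocyte + endothelial`. Omit one type if the estimates sum to one.
6. Check that cases have modestly lower neuronal and higher microglial estimates. These shifts are relative and do not count lost cells.
7. Compare with the unadjusted fit, which tends to overstate neuronal decreases and glial increases while masking the reverse.

The resulting genes are not yet assigned to any cell type. How much an OPC term would distort them is unknown, though refitting with it shows their sensitivity.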